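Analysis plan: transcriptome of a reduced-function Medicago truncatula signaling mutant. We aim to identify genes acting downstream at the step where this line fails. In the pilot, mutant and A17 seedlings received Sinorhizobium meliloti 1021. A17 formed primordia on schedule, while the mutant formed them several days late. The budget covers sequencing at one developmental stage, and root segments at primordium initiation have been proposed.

The sampling stage will be fixed after a strain comparison. Strain 1021 is a suboptimal partner for A17 and can exaggerate a weak allele's early delay even when wild-type timing looks normal. We will inoculate both genotypes with 1021 or S. medicae WSM419 at equal density, count primordia, white nodules and pink nodules around days 4, 10 and 18, and test whether the genotype difference changes between strains. Sequencing will target a stage impaired with both partners. If the delay disappears with WSM419, we will report it as strain-dependent and examine maturation instead.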